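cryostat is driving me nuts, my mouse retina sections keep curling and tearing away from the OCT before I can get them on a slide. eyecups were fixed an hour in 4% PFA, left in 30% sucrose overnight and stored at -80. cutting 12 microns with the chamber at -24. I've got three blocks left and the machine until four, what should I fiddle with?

Try warming the chamber to about -20 first, along with the specimen head if it's separately controlled, and give the block 30 minutes to equilibrate. A block still cold from the -80 is brittle and curls readily. Work through the rest on one block, testing on blank OCT where you can.

- If blank OCT also curls or tears, move to a fresh stretch of blade, clean the anti-roll plate, and set it parallel to the edge and barely beyond it. Tears that recur in the same place suggest a nick.
- If the tissue shatters, go up to -18. If sections wrinkle or stick, you've gone too warm.
- If the OCT cuts nicely but the retina separates cleanly, leftover sucrose probably weakened the bond. Rotate the block so the blade meets the eyecup from another side, cut slowly, and try 16 to 20 microns.
- If curling persists, lift the plate and guide the leading OCT edge with a chilled brush, then pick up immediately on a room temperature charged slide.

If nothing works by three, save the other two blocks. As a last resort, thaw and re-embed one, accepting some loss of morphology.

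For the next batch, wick sucrose out of the cup, soak in equal parts OCT and 30% sucrose for 30 to 60 minutes, then let it sit in pure OCT before freezing.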